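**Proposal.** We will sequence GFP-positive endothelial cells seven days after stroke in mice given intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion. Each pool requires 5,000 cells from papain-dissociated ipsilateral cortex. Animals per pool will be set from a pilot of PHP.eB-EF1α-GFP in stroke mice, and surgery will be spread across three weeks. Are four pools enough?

**Review.** The replicate count rests on a yield borrowed from a different construct. When the difference is a biologically active cargo, the mix of labeled cells can change, taking every downstream calculation with it.

Here the reporter should give an endothelial share near one half, whereas NeuroD1-GFP gives roughly 1%, for unknown reasons. At equal total recovery, a pool budgeted for 5,000 cells would deliver about 100, leaving you with no usable replicates.

Sharing a capsid and promoter does not mean labeling the same cells. Pilot the NeuroD1 vector itself in stroke mice and confirm yields by cytometry. Animals per pool equals cells required divided by the product of GFP-positive cells recovered per animal and the endothelial fraction. Start from 0.01: if you recovered 20,000 cells per mouse, each pool would need 25 mice. If that is prohibitive, consider sorting on CD31 regardless of GFP before fixing the number of pools.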